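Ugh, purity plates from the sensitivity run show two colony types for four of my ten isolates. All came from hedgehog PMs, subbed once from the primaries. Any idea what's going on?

Most likely those four were never quite pure. Hedgehog PM primaries tend to be crowded with gut and post-mortem flora, and one subculture often carries a passenger along, especially from selective agar, where inhibited organisms survive unseen under the colony you pick.

The possibilities, in order, are:

1. The original pick was mixed. Look for small enterococcal colonies among coliforms, two different coliforms, or a film of Proteus. Restreak from a well isolated colony, twice if necessary, and sweep nothing from the heavy end.
2. One organism is giving two colony forms. Rough and smooth or mucoid variants occur in Salmonella, E. coli and Klebsiella, and staphs can throw small colonies. Both forms will give the same ID, and one may produce both again on subculture.
3. Something got in during setup. Suspect this if the extra colony is the same on all four plates and absent from the subs you used. Plate some of the saline or broth uninoculated and open a fresh batch.

The quickest check is to reincubate the original subs and look at them with a hand lens, then Gram stain both types from each purity plate. Use MALDI-TOF if you have it, or catalase and oxidase if not. Streak each type separately onto blood agar and MacConkey today, using CLED if anything swarms.

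Don't report those four sensitivities, because a second organism can make a susceptible isolate look resistant. Repeat them from fresh, pure overnight growth at 0.5 McFarland, with another purity plate. If both forms prove to be the same species, test each, since they could be different strains. The other six stand, provided your controls were in range.

If you can't tell which organism you meant to test, go back to the primaries and see which predominated in the lesion, or reculture retained tissue. Hang on to all the plates until it's sorted, and freeze stocks only from the purified cultures.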